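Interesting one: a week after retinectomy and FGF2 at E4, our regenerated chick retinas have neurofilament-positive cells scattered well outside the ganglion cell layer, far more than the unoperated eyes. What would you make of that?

My best bet is that they are young neurons of several types in a retina that is still catching up. In developing chick retina, precursors of every neuronal class transiently express neurofilament-M, and the same probably holds in regenerates. Check orientation first, though, because FGF2-induced retina derived from pigment epithelium is inverted, with ganglion cells facing the choroid and no pigment epithelium behind it. Retina from the ciliary margin has normal polarity.

If they are still scattered once you allow for that, I'd consider these in order:

1. They are young cells still migrating, since the regenerate is developmentally behind an E11 retina. Expect radial, spindle-shaped cells with little Brn3a, many carrying Prox1, AP2 alpha or visinin. Compare with normal E6 to E8 eyes, as this pattern disappears centrally by about E8.
2. They are misplaced ganglion cells. Expect Brn3a staining, often near folds or rosettes. Laminin staining may reveal gaps in the inner limiting membrane, which helps organise the layer.
3. They are more mature cells of another type. Some horizontal and amacrine cells express neurofilament, as can Müller glia after injury or growth factor treatment. Prox1, AP2 alpha and Sox2 help separate these.

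Start with neurofilament, Brn3a and DAPI, adding visinin to identify the photoreceptor side. Count only profiles containing nuclei, since stray axon bundles can mimic cells, and score the two sources of regenerate separately. If it remains ambiguous, collect three or four days later. Persistence with Brn3a favours misplacement, while disappearance suggests neurofilament switching off, completed migration or cell death, the last of which TUNEL can help identify.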